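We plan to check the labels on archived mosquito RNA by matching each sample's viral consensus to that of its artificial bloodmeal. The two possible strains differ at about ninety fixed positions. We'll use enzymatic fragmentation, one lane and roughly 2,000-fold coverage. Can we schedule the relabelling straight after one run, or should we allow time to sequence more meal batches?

You are judging differences against a single reference, so I first asked whether stray errors could be counted as findings. They can overwhelm a tally whenever true exceptions are rare and every apparent one is accepted. In malaria parasites, for instance, technical failures to disrupt genes inflate the list of essential ones.

Bloodmeal RNA has such a weakness: some batches give excess low-frequency G>U calls, probably through oxidation in blood, even with enzymatic fragmentation. Anyone measuring input diversity should compare all twelve substitution types across meals and co-sequenced mosquitoes.

You, however, will use only the majority base. Your meals may well have the excess, but errors in a percent or so of reads cannot overturn a consensus, let alone at ninety positions. Schedule the single run, match the consensus sequences and relabel straight afterwards.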